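A hasty analyst, seeing a sugar chain survive an enzyme that removes terminal galactose, records that it has none. Yet chains from zebrafish eggs can end in one galactose joined to another, a cap that the bovine testis enzyme leaves intact even while it digests ordinary controls.

X-ray scattering can mislead similarly. Peptide β-sheets are usually identified by a peak at 4.8 Å, but some sheet fibrils lack it, possibly because they pack obliquely. Their sheets can then be wrongly declared lost.

Both tests respond to a feature of the familiar form, so a variant passes for an absence.

**Exercise**

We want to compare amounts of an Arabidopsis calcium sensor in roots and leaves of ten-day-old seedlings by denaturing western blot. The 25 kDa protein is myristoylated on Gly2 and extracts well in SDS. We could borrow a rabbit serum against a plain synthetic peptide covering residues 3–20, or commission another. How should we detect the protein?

**Solution**

The borrowed serum was raised on one chemical form and would be measuring another. Like the enzyme and the scattering peak, it might miss a variant, with myristate corresponding to the sugar cap or altered packing. Totals would read low, and the tissue with more complete modification could seem to contain less sensor.

An N-terminal peptide serum can be almost blind to myristoylated protein even after SDS, and even when its immunogen omits Gly2. That is known for only one serum, so here it is a suspicion. Preferably, commission an antibody against a distant region. To assess the borrowed serum, express the sensor in bacteria with and without N-myristoyltransferase, confirm the 210 Da gain by intact mass, and blot dilutions of both purified forms against a total-protein stain. Use it for totals only if equal amounts give equal signals.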